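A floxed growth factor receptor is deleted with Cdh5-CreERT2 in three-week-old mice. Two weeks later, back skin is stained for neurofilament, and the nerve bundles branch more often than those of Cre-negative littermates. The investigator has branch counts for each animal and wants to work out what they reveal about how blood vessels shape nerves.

Start from how the counts arise. Cre deletes wherever Cdh5 expression suffices. In skin, that includes endothelium and perineurium, the VE-cadherin-positive sheath around nerve bundles. Receptor loss in perineurium can itself alter branching. Mutants therefore carry two possible causes, while controls carry neither, so their difference implicates only Cdh5-expressing cells.

Separating the causes requires separate deletions. Use Krt19-CreERT, which reaches perineurium but spares skin vessels, and compare branching in reporter-labeled mutant and control nerves. Reproduction supports a perineurial role, although failure may reflect sparse deletion. Crediting vessels requires a driver verified to spare perineurium.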